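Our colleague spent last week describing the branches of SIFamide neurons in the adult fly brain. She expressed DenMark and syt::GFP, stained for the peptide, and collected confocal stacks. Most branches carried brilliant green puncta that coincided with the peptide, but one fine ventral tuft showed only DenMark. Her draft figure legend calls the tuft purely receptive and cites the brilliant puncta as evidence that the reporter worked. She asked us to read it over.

The legend should say that the tuft's synaptic output is unresolved. In peptidergic cells, syt::GFP can mainly follow dense-core vesicles, so puncta on peptide-filled branches do not prove that it would reveal clear-vesicle synapses elsewhere. She should image nsyb::GFP alongside the peptide stain. If the tuft has nsyb::GFP puncta without peptide, it may both send and receive. She should then confirm by serial-section immunogold electron microscopy, seeking clustered clear vesicles or a dense bar opposite a postsynaptic thickening. The reporter preference is inferred from one cell class, so her cells need this direct check.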